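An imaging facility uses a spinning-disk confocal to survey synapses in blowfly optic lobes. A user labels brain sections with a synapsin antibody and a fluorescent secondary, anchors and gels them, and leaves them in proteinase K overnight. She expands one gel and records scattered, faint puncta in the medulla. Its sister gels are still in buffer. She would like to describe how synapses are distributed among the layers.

1. What would she get wrong by reporting this image?

She could mistake weak labelling for sparse synapses. Processing removes fluorescence, and expansion dilutes it dozens of times.

2. What should happen to the sister gels?

She should wash them in PBS, repeat the original primary and secondary incubations with washes after each, and then expand them. Allow at least four days.

3. Hasn't the protease left nothing to bind?

Not necessarily. Remaining epitopes or primary fragments can support substantially brighter staining. Evidence is only qualitative, so she should confirm the gain against once-stained and no-primary gels.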